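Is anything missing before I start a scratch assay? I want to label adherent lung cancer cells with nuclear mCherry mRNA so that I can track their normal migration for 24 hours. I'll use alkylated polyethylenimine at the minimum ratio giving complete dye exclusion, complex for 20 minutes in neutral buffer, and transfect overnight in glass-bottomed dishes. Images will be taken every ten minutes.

Best answer: You have trimmed an ingredient to the least that passes one test, and it has another duty which that test ignores. Holding a cargo often takes less material than stopping the loaded particles from joining up. Once joined, they probably rain down on whatever grows below, increasing both delivery and damage.

For you, that could mean beautifully red nuclei in cells too unwell to move normally. Slow closure would be recorded as the line's natural behaviour, and the good labelling would discourage you from questioning the transfection. I can't say how much migration would change, but the risk to viability justifies a pilot.

Less of a lipid-modified polycation isn't necessarily kinder. Low ratios can aggregate, and be more toxic and more strongly transfecting than much higher ones, even when nearly all the RNA is packaged and zeta potential tops +40 mV. Measure diameter after 20 minutes at your ratio and at two, four and eight times it, keeping RNA fixed. If yours approaches a micron, make the identical mixture at pH 5.4, and test it beside buffer-only and polymer-only dishes. If particles get smaller and survival improves, aggregation is the likely culprit. Then film with a dispersed, well-tolerated ratio whose nuclei are bright enough to track.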